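What does a conversion factor take for granted? Rodent satiety is often scored as the pause after a meal divided by the meal's size. This assumes an empty gut beforehand and no baseline wait, so small meals tend to seem unduly satisfying.

MRI contrast probes are rated by one slope of signal response against concentration. Some peptide-bearing probes respond more strongly when concentrated, probably through self-association, so the slope exaggerates their dilute performance. Both calculations impose a proportionality, and the answer inherits its faults.

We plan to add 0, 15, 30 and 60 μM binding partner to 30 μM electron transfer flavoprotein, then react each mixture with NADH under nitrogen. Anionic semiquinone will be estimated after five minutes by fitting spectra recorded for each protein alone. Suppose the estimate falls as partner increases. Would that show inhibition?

One conversion is being applied across samples that may not share it, so its failure would surface as a trend in the result. Absorbance per radical corresponds to pause per gram, or response per probe molecule, and partner occupancy is the neglected variable. If bound radical absorbs less, the undercount will grow with occupancy and mimic inhibition. Simply freeing the conversion won't help, because absorbance alone cannot readily separate fewer radicals from fainter ones.

Inhibition would remain unproven. Binding can depress semiquinone absorbance while the yield actually rises. This is known from one pair, so establish the size and direction for yours.

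1. Titrate the flavoprotein anaerobically with dithionite until the 377 nm peak is maximal.
2. Add each partner concentration without further reductant, and compare with the dilution-corrected sum of the separate spectra.
3. Check by electron paramagnetic resonance (EPR) that mixing preserves the radical.
4. Freeze every reaction endpoint, including zero partner, and report EPR yields against 5–80 μM standards under identical, nonsaturating conditions.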